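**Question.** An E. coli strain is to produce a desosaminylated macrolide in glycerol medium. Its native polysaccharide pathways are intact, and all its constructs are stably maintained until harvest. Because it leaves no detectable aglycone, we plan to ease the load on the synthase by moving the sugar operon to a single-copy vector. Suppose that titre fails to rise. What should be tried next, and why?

**Model answer.** Plasmid loss would be most people's first suspect, but the constructs are stable. More relevant is that engineered and native pathways depend on the same raw material. Whatever one takes from a limited stock is denied to the other, so removing a rival can achieve more than adjusting the intended user. Peptide identification offers an example, since purging doubtful sequences from a database lets true ones reclaim their spectra.

The contested material here is TDP-4-keto-6-deoxy-D-glucose. Lowering the operon's copy number leaves every host consumer in place, and can actually reduce titre. The plan assumed that undetectable aglycone meant sugar to spare. Yet in this system the sugar genes can bring polyketide output down to a few percent of its former level with conversion still complete. Why no aglycone accumulates remains unknown.

Sugar supply may therefore still offer the largest gain. Grow matched strains with and without the sugar genes and calculate, in molar units, R = (glycoside + remaining aglycone) / (aglycone without sugar genes). If R is far below one, disable rmlC, wecDE and vioAB where present, while preserving the precursor-forming genes rmlA and rmlB. This can improve titre by an order of magnitude. Then try additional copies of the sugar operon in that host. Compare each change with its parent in biological triplicate, select on absolute glycoside titre, and recalculate R.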